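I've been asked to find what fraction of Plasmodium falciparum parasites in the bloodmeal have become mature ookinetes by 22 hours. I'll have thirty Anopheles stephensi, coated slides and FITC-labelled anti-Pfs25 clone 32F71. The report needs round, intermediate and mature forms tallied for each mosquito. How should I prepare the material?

I'll be seeing every form through one binding site, so a preparation that alters it could make parasites disappear. That apparently happens with 32F71 on paraformaldehyde-fixed gut sheets, probably because the aldehyde changes its epitope. Heavily infected guts can then look empty.

But sheets are for preserving position in the gut wall, and I only need shapes from the bloodmeal. The ordinary preparation for that is an acetone-fixed smear, which involves no aldehyde and is known to preserve this clone's binding.

I'll do it the usual way. I'll homogenise each gut, air-dry it on a coated slide, fix for two minutes in ice-cold acetone, stain, and tally the three forms.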